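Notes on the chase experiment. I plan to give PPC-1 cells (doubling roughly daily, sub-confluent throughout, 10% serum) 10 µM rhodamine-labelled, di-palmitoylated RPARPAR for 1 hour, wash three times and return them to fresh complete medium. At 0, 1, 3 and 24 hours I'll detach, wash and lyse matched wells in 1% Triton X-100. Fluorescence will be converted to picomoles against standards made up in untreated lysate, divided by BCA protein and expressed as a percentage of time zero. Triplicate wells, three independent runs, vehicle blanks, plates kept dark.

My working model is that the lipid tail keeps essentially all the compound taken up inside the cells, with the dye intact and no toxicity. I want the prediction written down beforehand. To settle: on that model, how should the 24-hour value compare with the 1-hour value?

At first sight, complete retention predicts a flat line, with the 24-hour value equal to the 1-hour value and both near 100% of time zero.

That is true of picomoles per well, but I am dividing by protein, and the cells will keep growing. They are sub-confluent, in serum and, on my model, unharmed. Division shares the compound between daughter cells without adding any, while total protein roughly doubles in a day. Over the 23 hours between these two samples, the denominator should rise about 1.9-fold with the numerator unchanged. Vehicle blanks and lysate standards do nothing to correct for this.

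With a 24-hour doubling time, I would expect roughly 97% of time zero at 1 hour, 92% at 3 hours and 50% at 24 hours. The early points would look like good retention and the last like substantial export, even though nothing had left the cells.

I'll therefore make total picomoles per well the retention measure, keeping cell recovery and lysis volume consistent, and report protein separately as a record of growth. Real loss would show as a fall in picomoles per well, which I can check against fluorescence in the chase medium.

My written prediction is that the 24-hour value per milligram of protein will be about half the 1-hour value, while the amount per well stays constant.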